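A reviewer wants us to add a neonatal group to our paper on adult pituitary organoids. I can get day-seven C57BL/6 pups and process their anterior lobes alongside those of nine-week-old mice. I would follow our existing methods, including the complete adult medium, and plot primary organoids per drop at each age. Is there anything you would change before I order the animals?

Carrying your existing medium over is the natural choice, but it handicaps the new group. Day-seven cells form fewer organoids in it than in a pared-down recipe, whereas adults show no detectable difference. The figure could obscure a neonatal lead of around fortyfold.

Order enough animals for at least three independent preparations per age, and plate each in both recipes. For the pared-down version, retain your supplemented serum-free base, RSPO1 at 200 ng/ml, EGF at 50 ng/ml, SB202190 at 10 µM and cholera toxin at 100 ng/ml. Remove FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Use one seeding density, size cutoff and counting day, ahead of passaging.

Also determine the SOX2-positive share of each suspension, as stem cells are three to four times commoner in pups. Plot yield against both total and SOX2-positive cells seeded.

Tell the reviewer that this recipe was optimized for neonates, and that whether another could narrow the gap remains open. Show all four groups, with the pared-down comparison as your headline result.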